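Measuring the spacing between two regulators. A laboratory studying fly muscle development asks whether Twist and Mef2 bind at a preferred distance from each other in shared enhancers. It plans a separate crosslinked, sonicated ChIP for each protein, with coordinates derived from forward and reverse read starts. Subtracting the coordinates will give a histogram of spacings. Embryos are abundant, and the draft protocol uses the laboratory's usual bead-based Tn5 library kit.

A spacing inherits the errors of both coordinates, so the decisive choice is how adapters are added. On-bead tagmentation can enrich longer fragments and place forward and reverse 5′ ends on both sides of a protein. Strand pairing then becomes less precise, and a real preferred spacing may be smeared into a featureless histogram.

The laboratory should ligate adapters to the sonication breakpoints instead. Chromatin is sheared consistently to short fragments and immunoprecipitated. The DNA is eluted, freed of crosslinks, purified, end-repaired, A-tailed, joined to adapters with T4 DNA ligase and indexed by PCR. Cleanup should retain short inserts, and sequencing should be paired-end.

Each coordinate is then (forward mode + reverse mode)/2. Before subtracting coordinates, estimate each protein's error from replicates and from distances to strong, isolated motifs. Spacing differences smaller than the combined error remain unresolved, and near-base questions require a method such as ChIP-exo.

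Because the evidence covers few factors, a pilot should confirm forward-left and reverse-right lobes for both proteins, viewed in 200 bp and 2 kb windows.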